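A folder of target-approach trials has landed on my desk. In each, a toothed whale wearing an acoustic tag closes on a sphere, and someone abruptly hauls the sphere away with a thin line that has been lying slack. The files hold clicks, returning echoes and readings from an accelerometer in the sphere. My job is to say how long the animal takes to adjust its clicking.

I need the moment when the animal could hear the escape. The accelerometer may fire about 100 ms before that, as the line straightens and spins the sphere with hardly any effect on the echo. Starting there could double the latency. So I will line up the echoes click by click, plot range against time, and put zero at the tip of the V, where the shrinking range begins to grow. The accelerometer will tell me how hard each haul was. I will also check that the echo really stays steady through the spin.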